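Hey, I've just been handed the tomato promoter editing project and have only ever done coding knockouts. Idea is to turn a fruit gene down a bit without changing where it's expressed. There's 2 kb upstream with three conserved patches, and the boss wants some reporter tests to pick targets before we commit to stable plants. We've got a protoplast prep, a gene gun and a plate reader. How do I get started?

Start by making a dual luciferase reporter with the full 2 kb and native 5′ UTR driving firefly, and a constitutive Renilla on the same plasmid. pGreenII 0800-LUC is a common choice. Amplify from the cultivar you'll edit, then make three versions, each lacking one conserved patch, plus one lacking all three and a promoterless control. Deletions are the right test because they resemble what paired Cas9 guides will give you. Leave the core promoter and transcription start site alone.

Before comparing them, find out when and where the gene peaks, using the Tomato Expression Atlas or your own qPCR, and get the intact construct working in that tissue. I'd bombard thin pericarp slices at that stage, keep them on moist plates and assay extracts after 24 to 48 hours. Shots vary a lot, so use about six per construct across at least three fruits, with the intact promoter tested on every fruit. Protoplasts are better for throughput if the promoter is active in them, but leaf cells often lack the necessary fruit factors. If bombardment is too noisy, try agroinjection of fruit.

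Look for deletions that leave roughly 30 to 70% of normal activity. If one kills expression, split it into smaller pieces, and if single deletions do little, try pairs, since redundancy is common. Test the promising ones in leaf and at another fruit stage to catch obvious gains of expression. Transient assays will rank targets, but only stable plants can show that the pattern is preserved.

The main difference from knockouts is that small indels usually do little here. Put two to four guides around each of your best one or two regions, and aim for a range of deletion alleles. Genotype with an amplicon across the whole promoter, since large deletions and inversions are common, and measure expression in homozygous, Cas9-free progeny.

Sow plants now and tag flowers as they open, because staged fruit will probably hold you up longer than cloning.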